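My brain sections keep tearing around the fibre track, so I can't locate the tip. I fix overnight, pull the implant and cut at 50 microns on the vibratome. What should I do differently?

Most likely you are tearing the tissue as you pull the implant, especially if it is underfixed. I would fix longer with the fibre in place.

1. Perfuse with PBS and then 4% PFA. Postfix the head with the implant attached for 24 to 48 hours at 4°C, opening the underside of the skull to let fixative in. Stay nearer 24 hours for sensitive antigens.
2. Hold the skull firmly and withdraw the implant exactly along the fibre's axis, without rocking.
3. Remove the dura and scar at the entry point with fine scissors, since the blade drags them through the section.
4. Embed in 3 to 4% agarose and cut parallel to the track at 80 to 100 microns. Use a fresh blade, advancing at about 0.1 to 0.2 mm/s.
5. Keep every section in order, including torn ones, and counterstain with DAPI.

Look at the block face as you cut. A ragged hole already in the block implicates extraction, whereas a clean track with torn sections implicates cutting. If tearing persists, sink the brain in 30% sucrose and cryosection at 40 microns directly onto charged slides.

Photograph the block face before each cut near the track, too. Its deepest, usually flat end marks the tip, so you can locate it even if that section falls apart.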